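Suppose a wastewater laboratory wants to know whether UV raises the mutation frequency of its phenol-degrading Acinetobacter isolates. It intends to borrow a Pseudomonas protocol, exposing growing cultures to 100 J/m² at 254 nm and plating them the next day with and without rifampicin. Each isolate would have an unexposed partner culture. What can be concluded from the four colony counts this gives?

The usual approach scores each isolate from one exposure, which mistakes the response at that dose for the ability to respond at all.

Start from the plates. Corrected for dilution and volume, they give resistant cells per ml, R, and viable cells per ml, N. The frequency at dose d is F(d) = R/N, and induction is I(d) = F(d)/F(0).

An I(100) clearly above one demonstrates induction. An I(100) near one would exclude it only if lower doses could never give more. They can. In exponential-phase Pseudomonas fluorescens and P. putida, strains that appear inert at 100 J/m² can rise severalfold or more at 5 J/m², even as tolerant controls pass at the high dose.

A negative therefore needs a second term, I(5). Acinetobacter may behave similarly, so check a few isolates first, including UV-sensitive ones. Divide three or more independent cultures of each among 0, 5 and 100 J/m², record immediate survival, and calculate I after regrowth.

Keep the clear positives. If I(5) reveals responses that I(100) misses, repeat every weak or negative isolate at 5 J/m².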